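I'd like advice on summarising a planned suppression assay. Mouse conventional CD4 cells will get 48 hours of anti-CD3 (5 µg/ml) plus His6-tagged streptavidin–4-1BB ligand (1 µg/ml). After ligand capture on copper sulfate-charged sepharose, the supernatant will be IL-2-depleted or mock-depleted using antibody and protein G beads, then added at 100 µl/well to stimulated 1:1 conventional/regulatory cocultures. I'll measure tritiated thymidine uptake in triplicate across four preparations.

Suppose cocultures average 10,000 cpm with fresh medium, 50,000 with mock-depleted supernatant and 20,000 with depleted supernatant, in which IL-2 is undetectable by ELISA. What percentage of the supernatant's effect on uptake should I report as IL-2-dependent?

I see a supernatant effect of 40,000 cpm above fresh medium, of which depletion removes 30,000. Before dividing, I want to check what else differs in each comparison.

Fresh medium lacks any 4-1BB ligand that escapes the copper beads. That carryover should match between the two supernatants, but it would not cancel against the baseline. As a rough illustration, 90–99% capture and twofold dilution would leave 5–50 ng/ml, which might contribute to the remaining 10,000 cpm. If it explained all of that, IL-2 could account for essentially all the secreted activity. But the question concerns the supernatant as transferred, and even if ligand amplifies the response to IL-2, uptake lost on removing IL-2 is still IL-2-dependent. Carryover therefore limits what I can say about the remainder without changing the fraction. Similar reasoning covers anti-CD3, provided the mock receives control antibody and the same protein G treatment.

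What differs between the depleted and mock samples besides IL-2? Escaped anti-IL-2 could neutralise IL-2 made by the coculture, exaggerating the drop. However, enough would have to escape capture to suppress thousands of cpm, which seems unlikely with excess beads and an antibody suited to protein G. Even erasing half the baseline uptake would move the estimate only from 75% to roughly 63%, and nothing here suggests such a loss.

I would report 75%, calculated as (50,000 − 20,000)/(50,000 − 10,000), working it out for each preparation and giving the mean and spread of the four. My wording would be: "IL-2 depletion removed 75% of the supernatant-induced increase in thymidine uptake over fresh medium." I would leave the remaining 25% unassigned, since it need not represent a second secreted factor.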